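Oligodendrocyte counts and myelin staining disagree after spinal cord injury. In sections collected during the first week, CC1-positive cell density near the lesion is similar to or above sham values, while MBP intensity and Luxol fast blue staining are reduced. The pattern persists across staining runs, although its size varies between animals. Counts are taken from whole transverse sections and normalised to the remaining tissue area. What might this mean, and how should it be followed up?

My best bet is that the counts overstate oligodendrocyte survival. Normalising to remaining tissue drops the worst damaged regions from the denominator, so density can hold steady or rise while total numbers fall. Check this first by replotting existing counts as cells per section at matched distances from the epicentre, separating white and grey matter. Plot the mismatch against spared area too, since injury severity may explain the variation between animals.

The next suspect is cell identity, because CC1 recognises QKI7, which reactive astrocytes can also express. Grey matter neurons near the lesion can also be CC1-positive a day after mouse contusion, inflating whole-section counts, though how long this lasts is unclear. Co-stain with Sox10 plus GFAP or NeuN, and count cells positive for both CC1 and Sox10 in confocal stacks. Olig2 is less decisive because some reactive astrocytes express it. If that remains ambiguous, use ASPA or Plp1 in situ hybridisation.

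If the counts hold up, the mismatch may be biological. Oligodendrocytes can outlive their sheaths, and late in the first week new ones can become CC1-positive before myelinating. Giving EdU on days 2 to 7 in the next cohort would identify those born after injury.

Oedema also makes myelin stains paler, so measure MBP-positive area alongside neurofilament in the regions you count. Losing both suggests axonal degeneration, whereas preserved axons without MBP rings suggest demyelination. Confirm the latter with semithin sections or electron microscopy, which will need a few glutaraldehyde-fixed cords.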